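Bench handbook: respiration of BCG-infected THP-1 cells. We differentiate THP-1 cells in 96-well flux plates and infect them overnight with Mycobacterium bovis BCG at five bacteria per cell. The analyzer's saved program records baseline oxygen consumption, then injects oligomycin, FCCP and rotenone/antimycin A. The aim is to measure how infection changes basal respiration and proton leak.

1. Assign at least six wells per condition, including uninfected controls, to receive vehicle instead of FCCP. Keep six more on the full sequence, with identical timing. In heavily infected macrophages, FCCP followed by the inhibitors can push oxygen consumption above baseline, probably through an oxidative burst. Subtracting that reading makes basal respiration and leak negative.
2. Wash away extracellular bacteria and assay the last wash, because bacteria also use some oxygen.
3. Normalize the rates and confirm that both sets agree before the second injection, since one will supply the other's background.
4. Average the lowest readings after rotenone/antimycin A across the vehicle wells. Do this separately for each condition, because infection itself can raise this non-mitochondrial rate.
5. Subtract that average from the last baseline reading for basal respiration, and from the oligomycin minimum for leak. Leak is part of basal respiration, so it should fall between zero and that value.
6. Compare the two sets' final readings, because evidence for this effect is limited. If they match, the ordinary subtraction is adequate.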